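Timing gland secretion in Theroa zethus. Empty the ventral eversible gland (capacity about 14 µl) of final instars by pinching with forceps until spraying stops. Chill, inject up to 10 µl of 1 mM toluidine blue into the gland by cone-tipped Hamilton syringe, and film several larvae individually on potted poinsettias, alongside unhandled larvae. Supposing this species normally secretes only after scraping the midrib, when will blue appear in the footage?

Injected larvae differ from unhandled ones in having been pinched, chilled and refilled, so the first question is whether their glands still discharge normally. Spraying is the gland's ordinary function, chilling is reversible, and 10 µl is below its 14 µl capacity. Neither lasting damage nor overflow is likely with careful injection. A torn gland or wet cuticle would tend to give smears unrelated to behavior in an individual, rather than repeated deposits at worked sites in several larvae.

The contents also differ, because aqueous dye replaces most of the acid. The midrib may soften less, so injected larvae may work on it longer or repeat the sequence. That would distort durations, but is unlikely to move secretion ahead of scraping. The unhandled larvae show whether the behavioral sequence has been preserved.

Finally, seeing dye is not quite the same as its release. At 1 mM, roughly 0.3 mg/mL, toluidine blue is strongly colored and stains wounded tissue, but the larva's body may hide a deposit until it moves. This can delay detection slightly and cannot make it early.

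Blue should therefore first appear on the midrib after scraping, when the larva applies its gland opening to the scraped patch or as it lifts away, with none deposited during the initial scraping. The footage should give the correct order of events, with a close side view giving the best timing.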